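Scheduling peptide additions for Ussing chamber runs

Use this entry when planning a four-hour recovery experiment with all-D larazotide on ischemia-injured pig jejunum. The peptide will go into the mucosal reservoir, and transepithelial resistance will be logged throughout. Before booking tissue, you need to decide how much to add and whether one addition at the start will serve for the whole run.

The customary schedule is one addition, on the assumption that an all-D peptide stays intact, but this one still loses its terminal glycines on this tissue. Its half-life is somewhat over an hour, only about double the L form's, leaving little at four hours. Results are not consistent across laboratories, so build the schedule on a pilot in our own chambers.

1. Load D and L forms at the same concentration on matched tissue and in tissue-free chambers. The L form provides a benchmark, and the empty chambers reveal losses unrelated to mucosa.

2. Withdraw samples at 0, 30, 60, 120 and 240 minutes. An endpoint alone cannot show when exposure fell.

3. Quantify each parent by LC-MS, along with products trimmed at the N terminus, the C terminus and both. This is the essential step. The leading D fragment is short of one N-terminal glycine, whereas the leading L fragment is short of the C-terminal glycine, so the L marker alone misses D breakdown.

4. Compare parent loss with fragment growth, because disappearance need not mean cleavage. Investigate adsorption or chemical instability if loss occurs without tissue. If it requires tissue but these fragments are absent, investigate uptake, passage and other cuts.

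5. Estimate the half-life, which sets the useful window. For approximately first-order decay, the fraction remaining at time t is 0.5^(t/half-life).

6. Include 0.1 μM in any dose series. That concentration aids recovery, while 1 and 10 μM bring no clear benefit. The main D fragment inhibits recovery when added in hundredfold excess, though this does not prove why higher doses fall short. Do not assume that top-ups will help.

7. Choose the schedule. If little parent is lost, keep one addition for four hours. If it falls as matching trimmed products rise, plan the incubation around the measured half-life and select the dose by testing a range.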